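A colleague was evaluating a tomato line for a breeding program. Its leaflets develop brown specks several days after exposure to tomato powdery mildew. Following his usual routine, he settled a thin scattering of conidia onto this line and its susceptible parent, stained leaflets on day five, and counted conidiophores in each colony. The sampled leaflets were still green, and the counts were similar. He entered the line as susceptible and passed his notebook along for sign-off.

The entry is premature. The green leaflets show that he sampled before the line's visible response began. Tomato mildew depends on living tissue, and resistance that accompanies late necrosis may leave young colonies untouched. A thin scattering of spores can delay that necrosis further. He needs a heavy inoculation, a later harvest and a count per unit area.

The starting point is about 100 conidia/mm² and seven days. Those values come from one Arabidopsis mutant and may not transfer to tomato, so he should proceed as follows.

1. Expose a few plants at that density and note when specks appear. Move the harvest if needed so that it falls about three days later.
2. Inoculate young plants of both lines together, matched for age. Check delivery with agar-coated coverslips at leaf height, and keep some plants unexposed to rule out spontaneous specking.
3. Collect a comparable leaflet from at least ten plants per line and stain with trypan blue.
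4. Count mature conidiophores in five randomly placed fields of about 0.16 mm² per leaflet. Dead and fungus-free fields belong in the sample, since omitting them would hide the effect.
5. Divide each total by the combined field area, because crowded colonies cannot be told apart. Analyze plants as the replicates and confirm with a second inoculation.
6. Alongside, maintain plants given about 1 conidium/mm², recording hyphal length through day four and conidiophores per colony on day five.
7. Quantify green, yellow and brown areas in photographs to document that damage was present well ahead of harvest.

If sporulation still matches the parent's, the entry can stand. If only the late count is reduced, he should record probable late-acting resistance, with the role of the specks unproven. Should the breeders need to know whether it depends on spore load, he can compare the lines per area at 1, 20 and 100 conidia/mm² on both harvest dates.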